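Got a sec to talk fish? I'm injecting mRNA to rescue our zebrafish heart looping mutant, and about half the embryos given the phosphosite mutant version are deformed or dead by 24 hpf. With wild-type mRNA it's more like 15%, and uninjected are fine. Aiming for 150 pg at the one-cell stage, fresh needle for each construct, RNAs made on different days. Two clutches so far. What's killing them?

My best bet is a difference in RNA quality or delivered dose. Each construct has its own prep and needle, so you can't yet blame the phosphosite. Even 15% with wild type suggests you're near the toxic dose or causing some injection damage.

- The mutant prep may be dirtier or more concentrated than you think. Remake both RNAs side by side from fully linearized templates, column purify, quantify by Qubit and check for a single band on a denaturing gel.
- The needles may deliver different volumes. Calibrate each in mineral oil over a micrometer, before and after injecting. A 124 µm drop is 1 nl, while a 156 µm drop doubles your dose.
- The mutant protein may really be toxic, through excess activity or a dominant negative effect. If so, you'll need lower or tissue-restricted expression.

To separate these in one morning, split a clutch among both new RNAs at 25, 75 and 150 pg, the old mutant prep at 150 pg, GFP RNA at 150 pg and uninjected controls. Aim for 50 embryos per group at a constant volume, remove unfertilized eggs early, and score blind at shield stage and 24 hpf. Repeat on two more clutches, changing the injection order.

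If only the old prep is toxic, it was the RNA. If the excess deaths disappear with both preps, it was probably volume. If GFP embryos suffer too, try a finer needle and fresh injection solution. If the new mutant RNA is still worse at matched doses, especially with one consistent defect, suspect the protein and compare levels by western, since phosphosite changes can stabilize it.

Score looping at 48 hpf at the highest dose tolerated for both constructs, and genotype the embryos, because RNA toxicity itself disturbs looping. If no tolerated dose of wild type rescues, move to Tol2 expression, using myl7 if the gene acts in the myocardium.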